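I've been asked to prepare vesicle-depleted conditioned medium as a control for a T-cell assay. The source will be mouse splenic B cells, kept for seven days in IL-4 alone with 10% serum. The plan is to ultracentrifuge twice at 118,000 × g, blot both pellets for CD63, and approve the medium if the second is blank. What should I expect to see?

Here a negative from a single probe would certify that a whole category has gone. But anything that the probe never saw will appear to have been removed. I remember that brain sections negative with a sensitive metal stain often contain metal by mass spectrometry, probably in forms that the stain cannot develop.

CD63 could give me that sort of blank. I expect little or no band even in the first pellet, so I could approve medium that still contains vesicles, and their effects would be credited to soluble factors.

For unknown reasons, IL-4-only vesicles reliably blot for CD9 but not CD63 or CD81, which are strong when lipopolysaccharide accompanies IL-4. I'll use CD9 in non-reducing buffer, loading 10 µg of the first pellet and the same proportion of the second. Processed cell-free medium will show the serum's contribution. Only if the first pellet clearly exceeds that background will I count a fall in the second as evidence of depletion.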